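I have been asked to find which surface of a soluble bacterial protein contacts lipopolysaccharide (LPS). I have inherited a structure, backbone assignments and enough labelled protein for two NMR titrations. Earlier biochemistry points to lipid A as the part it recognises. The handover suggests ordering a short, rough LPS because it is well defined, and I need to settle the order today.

What matters first is how much ligand the protein can reach. Rough LPS carries the right lipid but disperses poorly, so I could add several equivalents, occupy hardly any sites and wrongly declare no binding. I will order purified smooth LPS. Its hydrophilic O-antigen helps dispersal even if my protein never touches those sugars.

After a reference spectrum, I will add about 0.1 mg/mL in matched buffer without detergent. Before each further addition, I will divide every peak height by its reference value. If the heights hold, I will work up to about 0.8 mg/mL and look for small shifts that cluster on the structure. I do not expect a plateau, and total LPS cannot give me a Kd.

Some proteins lose signal across entire domains at a few tenths of a mg/mL, probably by attaching to slowly tumbling micelles. That outcome would identify only the binding domain. Support for this approach comes from a single transport system, so I will hold back my second sample until I see how the first behaves.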